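A brain imager would naturally assume that if one neural network layer best matches an auditory region in two sets of listeners, the match is secure. Yet a different similarity metric can pick another layer, because metrics weight the network's features differently. Replication says nothing about a choice that every replicate shares.

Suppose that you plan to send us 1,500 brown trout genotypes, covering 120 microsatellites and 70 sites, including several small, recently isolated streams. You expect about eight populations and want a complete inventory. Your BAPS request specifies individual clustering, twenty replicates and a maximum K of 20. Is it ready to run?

All twenty replicates use one setting, so their agreement cannot expose its influence. The runs are your listeners, and the ceiling is your metric. In BAPS, that ceiling also restricts the fineness of the starting partition, so your small streams may be absorbed into larger clusters every time. Unlike the imager, however, you have a common score that ranks competing answers.

We would amend the request. First cluster whole sites, ten times at K = 30, and record the best log marginal likelihood. Then cluster the same fish individually, with the same loci and model. A lower score means that the optimum was missed. Raise the ceiling through 100, 300, 500 and 800, as needed, until the score equals or exceeds the site result and levels off. Keep the highest-scoring partition.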